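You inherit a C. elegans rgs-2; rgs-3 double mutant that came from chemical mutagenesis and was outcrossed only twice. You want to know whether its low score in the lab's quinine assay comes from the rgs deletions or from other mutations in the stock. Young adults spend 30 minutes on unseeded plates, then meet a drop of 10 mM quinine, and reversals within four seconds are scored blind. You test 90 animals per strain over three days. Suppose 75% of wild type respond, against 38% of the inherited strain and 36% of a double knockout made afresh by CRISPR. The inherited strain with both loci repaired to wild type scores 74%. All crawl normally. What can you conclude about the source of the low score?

The inherited strain responds 37 percentage points less often than wild type. With 90 animals per strain, each score has a sampling error of about five points, and a difference between two strains has one of about seven. The deficit is therefore roughly five times the noise, while the two-point gap between the mutants is well within it.

Your worry about the background was reasonable. Chemical mutagenesis leaves hundreds of variants, and two outcrosses would retain about a quarter of the unlinked ones, plus most of those close to the selected loci. Some could easily affect sensory behavior.

But the repaired strain still carries that background, and it scores 74% against 75%. If those variants caused the defect on their own, it should have stayed low. The fresh knockout never had them, yet it scores 36%, so the deletions don't need their help either. Essentially the whole deficit follows the rgs genotype in both directions.

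Could CRISPR itself be misleading you? An off-target mutation would have to mimic the inherited defect almost exactly, and a separate accident during repair would have to erase the original one. That is too much coincidence to pursue. A small background effect of around ten points could hide within your sampling error, but nothing points to one, and it couldn't explain 37.

As for the assay, time off food changes quinine responses, but every strain had the same 30 minutes. Blind scoring guards against generous calls near the four-second cutoff, and normal crawling makes a gross motor problem unlikely. Variation between days could widen the errors somewhat, but would hardly sort four strains so neatly by genotype.

I would conclude that loss of the rgs genes causes the low score under these conditions, with no detectable contribution from other mutations in the stock. I am very confident of that, and you don't need more outcrossing or sequencing to say it. Just word the claim for the double mutant, since changing both loci together doesn't tell you whether one deletion is enough or both contribute.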